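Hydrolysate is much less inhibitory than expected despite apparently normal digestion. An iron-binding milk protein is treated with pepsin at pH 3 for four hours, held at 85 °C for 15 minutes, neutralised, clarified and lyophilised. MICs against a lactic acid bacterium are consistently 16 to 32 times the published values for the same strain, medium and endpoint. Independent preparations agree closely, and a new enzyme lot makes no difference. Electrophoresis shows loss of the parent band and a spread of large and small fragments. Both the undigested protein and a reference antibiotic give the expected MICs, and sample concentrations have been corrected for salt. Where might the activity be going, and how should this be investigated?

Assuming this is lactoferrin, I would suspect the 85 °C step first. Heat can weaken a crude pepsin digest enough to explain your gap, and your preparations would still agree because all were heated. Lactoferricin tolerates heat, but the activity may depend on larger fragments or peptides acting together. The mechanism is uncertain and the loss may vary with the strain, so test it directly.

Split a digest, heat half as usual, and stop the other half by stirring in 1 M NaOH until the pH is stable at 8.0. Match final pH and salt, and assay both unclarified. If heating raises the MIC fourfold or more across independent digests, switch to the pH stop.

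Also check how the published digest was stopped, and whether its MICs describe a whole hydrolysate or a purified peptide. Lactoferricin makes up only about 4% of the protein's mass, which alone could explain a gap of roughly 25-fold. Confirm the source species too, as bovine lactoferricin is more potent than human.

The next likeliest loss is at clarification. Cationic peptides can come down with aggregates formed during heating and neutralisation, or stick to filters. Then comes incomplete release, since disappearance of the parent only proves the first cuts, and upward pH drift would slow any pepsin lot.

To separate these, sample before and after clarification and after drying, and extract the pellet with dilute acetic acid. Assay everything at matched pH and equivalent starting volumes, with solvent blanks, and run a Tricine gel to look near 3 kDa.

If the pellet is active, clarify while still acidic or pool the extract back in. If activity is low throughout, even unheated, hold the pH at 2.5, use 3% pepsin by mass and sample from one to eight hours.

Should nothing improve, spike in synthetic lactoferricin to test recovery, and quantify the native peptide by LC-MS.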